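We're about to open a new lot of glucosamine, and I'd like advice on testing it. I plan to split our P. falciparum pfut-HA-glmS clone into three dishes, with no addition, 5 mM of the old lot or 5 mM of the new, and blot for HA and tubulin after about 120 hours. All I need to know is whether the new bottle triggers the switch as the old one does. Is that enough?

Yes, those three conditions are enough. The cassette does raise pfut expression to more than double the parental level. If you were asking how far below normal the protein falls, or how little the parasite can live on, you would need the untagged parent and an antibody against the native protein. You are asking only whether a bottle triggers the switch. All three dishes start from the same clone, so its baseline has no bearing on that answer.

Seed them from one synchronised culture at equal parasitaemia, and renew the glucosamine with each medium change. At harvest, look at smears to make sure you are comparing similar stages. Run the lysates together, keep the exposure within the linear range, and normalise HA to tubulin. Divide each treated value by the untreated value, and repeat with fresh cultures to gauge ordinary variation.

If the new lot lowers the HA signal about as much as the old one, put it into routine use.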